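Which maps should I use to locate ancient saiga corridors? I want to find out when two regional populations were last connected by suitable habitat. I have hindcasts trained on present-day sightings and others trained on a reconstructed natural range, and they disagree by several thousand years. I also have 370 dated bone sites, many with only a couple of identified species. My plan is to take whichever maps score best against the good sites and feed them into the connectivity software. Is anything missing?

Your connection date depends on the model you pick, so check that the pick survives different definitions of a good site. Don't expect richer sites to yield better discrimination. They can lie disproportionately in predicted-suitable habitat even where saiga is unrecorded. Removing poor sites then deletes easy true negatives and missed presences, which can lower specificity, the true skill statistic (TSS) and AUC while raising sensitivity and precision. The evidence is too thin to promise that outcome or its size, so test it as you go.

1. Confirm that your test fossils were not used to reconstruct the natural range.
2. Set each model's threshold from modern data and leave it alone. Put each fossil record in all time slices overlapped by its date range.
3. Compare how often rich and poor sites are predicted suitable. If rich absences have the higher share, filtering will cut specificity. If rich presences do, it will raise sensitivity.
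4. Begin with every site, then increase the minimum by one species per round to about five or ten. Stop when presences or absences get scarce, and log counts and prevalence throughout.
5. In each round, calculate AUC and tally true positives (a), false positives (b), false negatives (c) and true negatives (d). Sensitivity is a/(a+c), specificity is d/(b+d), and TSS is their sum minus one. Precision is a/(a+b), Sørensen is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c).
6. Rank models within rounds, since higher prevalence lifts the last three scores without extra skill. Give priority to sensitivity, F2 and Sørensen, because even long lists can miss saiga.
7. Look for overprediction, which would create false corridors. Check modern fit, fossil TSS and AUC, and the scores of a map with saiga everywhere.

Fossil scores may be well below modern ones, and a sliding AUC alone condemns neither model nor filter. If one model leads across cutoffs and passes those checks, use it. If the lead switches, run the corridors with both and report both dates.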